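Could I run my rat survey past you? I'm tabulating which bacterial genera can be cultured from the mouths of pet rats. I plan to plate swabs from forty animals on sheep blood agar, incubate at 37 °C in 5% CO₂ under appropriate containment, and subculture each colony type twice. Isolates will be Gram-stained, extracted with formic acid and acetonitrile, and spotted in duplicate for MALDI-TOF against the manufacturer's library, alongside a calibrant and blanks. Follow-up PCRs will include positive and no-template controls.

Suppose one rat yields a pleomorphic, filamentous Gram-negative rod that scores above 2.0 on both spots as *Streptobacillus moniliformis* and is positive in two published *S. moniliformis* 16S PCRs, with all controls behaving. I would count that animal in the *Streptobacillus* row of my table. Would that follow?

The claim we need to support is that a member of this genus grew from this rat's mouth, so let's trace whether any step could manufacture that result. Blood agar and carbon dioxide favour some organisms, and faster growers can hide a fastidious one. Streptobacillus is also inhibited by the anticoagulant polyanethol sulfonate, but that belongs to blood culture bottles, which we aren't using. In any case, poor recovery would cause missed animals, and here we have an isolate.

Subculturing can change this organism's shape, and it can produce forms with defective walls, so we shouldn't lean heavily on the Gram stain. Still, a pleomorphic, filamentous rod fits, and passage won't change its genus. Formic acid and acetonitrile will also extract blood proteins from any agar we pick up. Those could add peaks or weaken the spectrum, but they are very unlikely to create a strong Streptobacillus match. The calibrant and blanks make mass drift and carryover unlikely too.

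The more serious question concerns close relatives. Rats can carry species such as S. notomytis and S. ratti, and a library with thin coverage may return S. moniliformis as the nearest available name. Their 16S sequences are similar enough that primers designed for S. moniliformis may amplify them as well. All three tests could therefore agree on the wrong species, although labs have had mixed results on whether this happens. However, those relatives belong in the same row of your table. An organism from a neighbouring genus might cross-react in a PCR, but it is unlikely also to give a protein fingerprint scoring above 2.0. Stray amplicon would not explain the spectrum either, and the no-template controls are clean.

So yes, I would count that animal in the Streptobacillus row as planned, and I am confident in that reading. The remaining risk lies mostly in the species name, which your table does not claim, while the risk of having the wrong genus is too small to justify further testing.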